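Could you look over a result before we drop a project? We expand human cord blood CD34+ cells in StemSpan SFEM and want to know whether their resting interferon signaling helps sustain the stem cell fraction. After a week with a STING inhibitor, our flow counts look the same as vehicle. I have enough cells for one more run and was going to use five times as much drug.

Spend those cells on repeating the comparison in albumin-free polyvinyl alcohol (PVA) medium formulated for human cells, alongside SFEM. Albumin-containing media encourage differentiation and inflammatory cytokine release, which may substitute for the signal you blocked, even at higher doses.

Split each cord between vehicle and inhibitor in both media, titrating in PVA. Divide treated by vehicle absolute stem cell counts. A consistently lower ratio in PVA means SFEM understated the effect. The evidence for masking comes from mouse cells and another target, so this run tests whether it applies to yours.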